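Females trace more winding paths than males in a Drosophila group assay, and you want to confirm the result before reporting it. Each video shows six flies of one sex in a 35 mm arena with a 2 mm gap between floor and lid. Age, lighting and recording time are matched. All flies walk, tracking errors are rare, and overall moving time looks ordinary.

**Possible cause.** The lid may be contributing to the difference. Compared with 3 mm, a 2 mm gap makes paths less straight and affects female locomotion more, probably because of body size. Identical hardware and clean tracks do not exclude this.

**Check.** Plot occupancy against distance from the wall and split the arena where the edge peak ends, roughly 3 mm in. Examine both zones, because ordinary totals can mask altered central movement. Footage from a single height cannot separate sex from confinement.

**Remedy.** Record both sexes again with 3 mm of internal height, keeping six flies per arena. Do not settle on 2.5 mm as an untested compromise. If the sex difference shrinks clearly, confinement probably contributed.

**If swaps increase.** Leave the lid up. Use each video's average as one observation, which largely tolerates swaps when its flies share sex, genotype and treatment. Confirm this by correcting several videos. Individual-level analyses still need corrected identities.

**Limit.** Even 3 mm is not proven free of confinement. For unusually large flies, run independent replicates at a greater height too.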